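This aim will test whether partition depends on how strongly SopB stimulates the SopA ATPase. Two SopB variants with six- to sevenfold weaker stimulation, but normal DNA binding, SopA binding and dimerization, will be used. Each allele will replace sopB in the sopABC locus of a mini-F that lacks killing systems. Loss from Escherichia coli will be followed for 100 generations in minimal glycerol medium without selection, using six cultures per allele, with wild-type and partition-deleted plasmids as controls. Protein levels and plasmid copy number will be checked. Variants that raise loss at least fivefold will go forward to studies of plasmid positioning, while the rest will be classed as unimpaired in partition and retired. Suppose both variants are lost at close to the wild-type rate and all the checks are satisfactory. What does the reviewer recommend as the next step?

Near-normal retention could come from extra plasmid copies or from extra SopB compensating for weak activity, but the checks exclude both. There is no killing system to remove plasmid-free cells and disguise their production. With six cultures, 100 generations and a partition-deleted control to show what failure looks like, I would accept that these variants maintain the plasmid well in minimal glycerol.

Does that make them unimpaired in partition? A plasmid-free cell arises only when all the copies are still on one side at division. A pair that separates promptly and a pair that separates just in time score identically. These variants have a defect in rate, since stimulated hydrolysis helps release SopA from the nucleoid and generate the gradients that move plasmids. A system with enough reserve could absorb such a defect without losing plasmids, so a more demanding assay is needed. The mechanism does not tell me which one, but experimental results with mini-F, though few, indicate that the location of the genes matters greatly. Weakly stimulating SopB variants can seem normal within the sopABC locus and still increase loss by two orders of magnitude or more when SopA and SopB are made from a second plasmid. There is no established explanation, and these two alleles would need testing directly.

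My recommendation is to move sopAB, with each allele, onto a compatible low-copy vector and measure loss of a separate plasmid carrying sopC as its only partition element, again without killing systems. The medium can stay the same, with selection for the supply vector alone. Wild type and empty vector should first show that the assay spans full stability to unassisted loss, and the protein and copy number checks should be repeated in the new strains. Until that result is in, both variants should be kept and described only as stable in the native arrangement.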